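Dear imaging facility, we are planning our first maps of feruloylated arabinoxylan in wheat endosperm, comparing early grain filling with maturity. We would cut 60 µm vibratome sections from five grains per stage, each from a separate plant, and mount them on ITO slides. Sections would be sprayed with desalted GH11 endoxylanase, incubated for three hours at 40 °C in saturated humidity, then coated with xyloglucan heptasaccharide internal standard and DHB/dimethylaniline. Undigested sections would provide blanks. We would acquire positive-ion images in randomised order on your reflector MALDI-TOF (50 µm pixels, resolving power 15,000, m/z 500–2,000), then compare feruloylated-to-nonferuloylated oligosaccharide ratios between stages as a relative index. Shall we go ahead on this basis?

Following a feruloylated chain through this preparation, I first wonder what happens during three warm, wet hours. Its ester should survive at mildly acidic to neutral pH, but no step inactivates the grain's own enzymes. Immature endosperm is metabolically active, and mature tissue is being rehydrated. Endogenous glycosidases and possibly esterases could therefore alter the fragments differently at each stage. Undigested blanks would reveal existing sugars, but would miss changes to fragments released by the xylanase.

Diffusion could blur the map beyond one pixel, though that matters little for regional ratios. GH11 cuts heavily substituted chains poorly, and feruloylated fragments ionise differently from plain ones, but both limits are acceptable for a relative index of enzyme-accessible arabinoxylan.

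Next I consider what flies alongside the fragment. Arabinoxylan can also carry acetyl groups, particularly in young grain. A feruloyl group adds 176.047 Da, while one pentose plus one acetyl adds 174.053 Da. Sodiated feruloylated pentapentose thus appears near m/z 877.26, and the M+2 isotope of acetylated hexapentose near 877.27. Your peaks will be roughly 0.06 wide, so these would merge. That isotope is roughly a tenth of its parent peak, enough to rival a scarce feruloylated ion. Both species need digestion to appear, so neither the blank nor the internal standard would expose the overlap. Falling acetylation could then look like falling feruloylation.

I would go ahead with two changes. First, inactivate endogenous enzymes in fresh sections with hot aqueous ethanol, treating both stages identically. Second, subtract the predicted isotope contribution using the acetylated peak two daltons lower, validating the correction by MS/MS on a pilot section from each stage. I am confident the peaks would overlap and fairly sure this risks biasing the comparison, while the enzyme risk is less certain but cheap to remove.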